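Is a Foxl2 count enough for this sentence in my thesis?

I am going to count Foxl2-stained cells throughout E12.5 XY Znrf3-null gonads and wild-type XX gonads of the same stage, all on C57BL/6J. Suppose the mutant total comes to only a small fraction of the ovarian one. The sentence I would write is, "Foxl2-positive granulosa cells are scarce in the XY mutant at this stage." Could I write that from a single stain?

Yes, a low count would support that sentence as it stands.

Foxl2 counts become a problem in this mutant when someone uses them to say how many granulosa cells have formed, or that there are plenty. The gonads contain many extra supporting-like cells, a Pax8-expressing population that makes more Foxl2 here than in normal testes. Any that get counted add to the apparent granulosa total. Someone making that kind of claim needs to find out how many of the counted cells carry Pax8, even weakly.

Your claim is that the cells are scarce, and extra supporting-like cells can only push the mutant count upwards. The total is therefore a ceiling on the number of Foxl2-positive granulosa cells. If the ceiling is already low, removing wrongly included cells would just strengthen your point, so a Pax8 stain could not overturn it.

Stain the mutants and controls together, sample them in the same way and apply one threshold. Report the totals as Foxl2-positive cells, and if the mutant total is as low as you suppose, write your sentence.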